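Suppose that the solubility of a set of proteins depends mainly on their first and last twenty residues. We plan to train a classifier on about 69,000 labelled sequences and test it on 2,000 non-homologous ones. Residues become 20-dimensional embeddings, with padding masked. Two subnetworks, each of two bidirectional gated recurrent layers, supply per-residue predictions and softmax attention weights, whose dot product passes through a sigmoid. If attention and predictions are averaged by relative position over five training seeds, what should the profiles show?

Your model's logit is an attention-weighted average of the per-residue predictions, so the easiest way for it to succeed is to put weight where the hidden states carry the most useful information. Under your assumption, that is near the two ends, and 69,000 sequences should give it a reasonable chance of learning this.

One concern is that bidirectional recurrent layers can carry information away from its source, allowing attention to sit anywhere. To erase the terminal pattern, though, the network would have to transport the signal across many uninformative residues and consistently prefer reading it there. Reading it locally is easier to learn. I would expect some displacement or sharpening of the peaks, and unequal heights between seeds, rather than a central maximum. Recurrent networks can also favour boundaries for architectural reasons, so terminal peaks alone would not prove your assumption, even though they are what it predicts.

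Averaging also affects the picture. Twenty residues occupy 20% of a 100-residue protein but only 4% of a 500-residue one, so relative position blurs the peak widths. Signed predictions from soluble and insoluble proteins can cancel, and predictions at positions with almost no attention are only weakly constrained by training.

You should therefore expect a roughly U-shaped attention profile, with peaks at both termini and a low interior. For proteins of around 300 residues, the enrichment should lie mostly within the outer 5–10% at each end. Plot predictions separately by class: at the attended ends they should be positive for soluble proteins and negative for insoluble ones, while the pooled mean may be fairly flat and the interior should not be interpreted. To confirm that the model uses those residues, check that replacing the terminal twenty harms test performance much more than replacing equally long internal segments.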